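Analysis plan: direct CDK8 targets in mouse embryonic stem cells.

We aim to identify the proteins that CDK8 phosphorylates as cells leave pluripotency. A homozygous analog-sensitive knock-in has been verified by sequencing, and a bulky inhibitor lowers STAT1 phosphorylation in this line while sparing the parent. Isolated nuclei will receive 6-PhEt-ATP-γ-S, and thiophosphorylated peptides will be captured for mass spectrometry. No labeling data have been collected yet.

The usual first choice would be to label the knock-in as it stands. However, its drug response establishes only that the kinase can be blocked. Endogenous CDK8 may transfer too little label to reveal even established targets.

We will therefore express tagged analog-sensitive CDK8 in the knock-in, confirm the increase by immunoblot, and require that cyclin C co-precipitates with it. This may recover severalfold more sites, although support for that expectation is narrow.

To check, we will alkylate labeled aliquots with p-nitrobenzyl mesylate and compare both lines on a thiophosphate ester blot. Negative controls will be parental nuclei with analog and overexpressing nuclei with ordinary ATP. Overexpression will be dropped if the knock-in alone labels strongly and specifically and yields known substrates.

Accepted sites must occur in every replicate (at least two, each about 1 mg of nuclear protein) and in no control. Because excess kinase can label nonphysiological targets, we will compare candidates with inhibitor phosphoproteomics at endogenous expression and test key ones with purified kinase. Undetected proteins will remain unclassified.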